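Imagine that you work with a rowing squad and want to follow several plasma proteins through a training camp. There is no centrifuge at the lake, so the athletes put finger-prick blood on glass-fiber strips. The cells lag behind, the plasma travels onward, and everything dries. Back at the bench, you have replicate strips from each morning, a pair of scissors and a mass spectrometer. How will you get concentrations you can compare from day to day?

Most of you would snip beside the red cells, trusting that clear plasma is uniform. Yet those first five millimeters can give almost twice the protein per area that the remainder gives. Move your scissors between Monday and Tuesday, and you have manufactured a training effect. Checking for hemolysis won't save you, because abundant and scarce proteins alike follow this pattern.

So throw that band away. Cut across at five and twenty millimeters from the red edge, staying inside the plasma, and extract everything between. Yield still slopes gently there, so use the same long piece every time. Convert its area to volume by calibrating against liquid plasma.

Now compare replicates. When a strip's proteins all run high or low together, multiply each response by the average total protein across strips divided by that strip's total. Save the original numbers, because this would also hide a real rise from dehydration.

The cause is unknown and the evidence is narrow. Before camp, analyze successive five-millimeter slices to see where your own strips level off.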